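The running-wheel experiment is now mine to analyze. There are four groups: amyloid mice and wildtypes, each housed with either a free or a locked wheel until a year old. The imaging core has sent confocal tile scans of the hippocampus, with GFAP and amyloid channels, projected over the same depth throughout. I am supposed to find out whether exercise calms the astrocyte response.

My first thought was to treat less GFAP area as improvement. But area could also shrink because astrocytes between plaques lose GFAP while the reactive clusters persist. Even the sedentary amyloid mice might come out below wildtype. Confocal optics won't fix that, since the trouble lies in adding opposite changes together. I need clustered coverage beside total coverage, region by region.

First, I'll take seven or eight matched levels per animal and trace the entire hippocampus, dentate gyrus, CA and stratum lacunosum-moleculare. I'll convert the projections to calibrated 8-bit images, apply a single threshold, and record positive area inside each tracing.

Next comes the essential part, which is filtering that same binary image by size. In ImageJ's Analyze Particles, I'll enter 1400–Infinity µm², leave circularity at 0–1, and choose Show Masks. Watershed would chop clusters up and hole filling would enlarge them, so I'll use neither.

That cutoff belongs to 40 µm sections at 10×, and my projections may connect cells differently. I'll tune it on coded pilot images until most solitary astrocytes vanish and obvious clusters stay, then leave it alone and measure what remains in each tracing.

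Pooling each animal's sections gives me two percentages per region:

Total = 100 × Σ positive area / Σ region area.

Clustered = 100 × Σ retained area / Σ region area.

I'll test genotype, exercise and their interaction on both, including litter and correcting for multiple tests. If running changes plaque burden, I'll also divide clustered coverage by plaque load in the amyloid mice, remembering that the denominator alone can move this ratio.

Published results are mixed, with total coverage usually rising, so my own images have to settle the direction. I'll overlay the masks, confirm that clusters sit on amyloid, and rerun with slightly different settings. Some touching wildtype cells will pass, but sprawling networks would send me back to the threshold and cutoff.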